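Losing an agonist's immediate response in knockout cells does not guarantee losing its slower effects. In a pooled knockout of the PIEZO1 channel in MDA-MB-468 breast cancer cells, the activator Yoda1 no longer triggers an acute calcium rise at doses up to 10 µM, and marker transcript increases at 3 hours are clearly attenuated. Yet the vimentin protein increase and E-cadherin protein decrease, which unedited cells show at 24 and 72 hours respectively, are only partly reversed. A negative calcium assay in the knockout therefore cannot justify attributing every downstream effect to the channel.

One possible reason is that Yoda1 also acts through other targets. Alternatively, the pool may retain PIEZO1 activity too weak for the calcium assay to detect but sufficient to shift proteins over days. The following steps apply in either case.

1. Check dependence for each endpoint you intend to attribute to PIEZO1. Compare the Yoda1-versus-vehicle response in knockout and matched control cells, side by side, at your working dose and duration. If your claim concerns a protein at 72 hours, measure that protein at 72 hours, because neither calcium nor an early transcript can stand in for it.

2. Credit the channel only with the part of the response that its removal eliminates. Report a partly reversed response as partly reversed, even when the calcium response is completely gone.

3. Leave any remainder unassigned if you have used only a pool or siRNA. Pools can retain functional alleles, and siRNA rarely removes all the protein. Before calling the remainder off-target, the first thing to try is the same comparison in validated null clones, since a response in truly null cells does not require PIEZO1. Cloning takes weeks and adds clonal variation, so start with the endpoint that matters most.

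Results differ between labs, so check your own cells. Yoda1's slow effects can persist after knockdown or pooled knockout, but they often disappear or fall markedly with PIEZO1 loss, as they do in HK2 kidney cells, megakaryocytes and, even at four days, mouse pancreatic stellate cells. A late effect is therefore not off-target merely because it is late. The breast cancer example applies to two proteins in pooled knockout cells in 0.5% serum, and whether it extends to null clones, full serum, other agonists or mechanical activation isn't established. The calcium assay remains suitable for confirming loss of the acute response. For anything downstream, assume neither outcome, and call the effect Yoda1-induced until you have shown that it depends on PIEZO1.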